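An electrophysiologist who records no current from a fluorescently tagged rhodopsin naturally assumes that it doesn't pump. Yet even a small C-terminal tag can silence a working pump, possibly by obstructing it or hindering its delivery to the cell surface.

Tags can also supply an ability. Catalytically dead Parkin barely gathers on damaged mitochondria, but does so when given a self-associating tag, probably because each docked molecule brings companions. Either way, the fusion's behaviour gets credited to the protein.

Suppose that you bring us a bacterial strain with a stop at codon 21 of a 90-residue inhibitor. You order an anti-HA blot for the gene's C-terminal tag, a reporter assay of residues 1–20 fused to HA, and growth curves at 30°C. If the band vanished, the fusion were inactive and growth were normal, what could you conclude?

As with the pump, your evidence of inactivity would come from a fusion. The strain makes a bare peptide, invisible to the blot, which HA lengthens by nearly half. Unlike Parkin, it risks losing function when tagged, so a needed inhibitor could appear dispensable.

Such a fragment can apparently retain full activity and lose it to a small tag, although the evidence covers only one protein. Report the requirement as unresolved. Then send us wild type, the exact untagged allele, an empty control and an allele making no peptide, such as a clean deletion. We will assay them together and repeat the growth curves with the true null.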